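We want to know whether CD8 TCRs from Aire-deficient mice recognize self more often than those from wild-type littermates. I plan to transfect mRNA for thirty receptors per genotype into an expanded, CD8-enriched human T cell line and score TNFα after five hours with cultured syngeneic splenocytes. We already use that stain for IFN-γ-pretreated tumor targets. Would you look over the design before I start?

Counting only TNFα-positive receptors could understate self-recognition in both groups and distort the difference between them. In at least one effector line of this kind, some self-reactive mouse TCRs produce barely any TNFα against cultured splenocytes yet are plainly positive for the degranulation marker CD107a. TNFα does pick them up on pretreated tumor, where class I has been raised, so your tumor experience does not validate a splenocyte negative.

Read both markers for all sixty receptors. Cotransfect mouse CD8α/β, and include anti-human CD107a-APC at 1:40 when you combine the cells. Add GolgiPlug and GolgiStop after the first hour, both at 1:1000, then stain at hour five. Run the two genotypes together, with medium-only wells and an irrelevant TCR on each splenocyte preparation.

Fix the scoring rule beforehand. A receptor is self-reactive when either marker clearly exceeds the irrelevant control on the same targets, including when CD107a is the only one that does. Use that combined call for your genotype comparison, and report the individual markers beside it.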